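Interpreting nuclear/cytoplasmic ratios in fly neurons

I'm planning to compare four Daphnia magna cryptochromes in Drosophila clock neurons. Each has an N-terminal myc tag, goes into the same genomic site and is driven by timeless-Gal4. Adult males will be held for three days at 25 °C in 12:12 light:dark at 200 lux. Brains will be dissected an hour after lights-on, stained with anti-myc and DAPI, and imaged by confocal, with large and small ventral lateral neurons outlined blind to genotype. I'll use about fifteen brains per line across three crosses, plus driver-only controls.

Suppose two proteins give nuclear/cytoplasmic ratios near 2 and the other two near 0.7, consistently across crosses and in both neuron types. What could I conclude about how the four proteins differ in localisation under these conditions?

Your shared tag, insertion site and driver make the proteins themselves the likeliest source of any difference. I did wonder about sampling at one time, since cryptochromes can move with their clock partners over the day. That could change the ranking at another hour, but all four lines are sampled at the same point in the light cycle, so it doesn't undermine a comparison at that point.

The hour of light deserves a thought too, because a Drosophila-like cryptochrome could be partly degraded by then. If almost none remained, a ratio of 0.7 might just describe background staining. The signal would have to fall close to that of your driver-only brains, which you would readily see. With staining clearly above that level and background subtracted, this is unlikely to create a nearly threefold difference in both neuron types.

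You could conclude that the proteins fall into two localisation classes in ventral lateral neurons one hour after lights-on: two are enriched about twofold in the nucleus, and two are modestly biased towards the cytoplasm. A ratio of 0.7 doesn't imply nuclear exclusion, and these ratios describe concentration rather than total amount per compartment. The finding applies to the myc-tagged proteins in fly neurons at that time, and leaves open whether import, export, retention or local turnover produces the difference.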